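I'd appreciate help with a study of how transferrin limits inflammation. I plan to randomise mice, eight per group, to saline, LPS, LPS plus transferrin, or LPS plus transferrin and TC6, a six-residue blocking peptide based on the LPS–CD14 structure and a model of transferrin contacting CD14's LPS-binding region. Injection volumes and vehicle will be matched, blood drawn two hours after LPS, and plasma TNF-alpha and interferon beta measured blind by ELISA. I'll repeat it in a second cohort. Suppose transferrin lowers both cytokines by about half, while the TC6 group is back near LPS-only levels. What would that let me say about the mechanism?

The signal begins with injected LPS, which is delivered to CD14 and passed to TLR4–MD-2. Surface signalling through MyD88 drives much of the TNF-alpha, while CD14-dependent internalisation and TRIF signalling drive interferon beta. Both cytokines then enter plasma and are cleared. Halving both fits interference at a shared early step, and two hours is a reasonable sampling time.

TC6 could go somewhere other than its intended target. Because it was designed around an LPS-binding region, it might occupy CD14 or bind LPS itself. However, covering that site or sequestering LPS would most naturally lower the cytokines further, whereas the supposed result is a rise. To mimic reversal, TC6 would have to roughly double both responses independently, perhaps by improving LPS delivery. That is possible, but it is less likely than relief of inhibition, particularly with both cytokines landing near LPS-only levels.

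The peptide could also be degraded or filtered by the kidney, as short peptides often are. That would weaken reversal and complicate a negative result, but it would not create this positive one. At the final step, a hexapeptide is unlikely to alter the clearance or ELISA recovery of two unrelated cytokines twofold.

The result would therefore show that transferrin dampens the early LPS response in a TC6-sensitive way, and would support the proposed mechanism in which transferrin engages CD14 and limits LPS recognition. It would not establish the modelled contact site, since no binding is measured. Adding LPS plus TC6 without transferrin, and a scrambled peptide with LPS and transferrin, would strengthen the specificity claim. A modest rise with LPS plus TC6 could reflect blockade of the mouse's abundant endogenous transferrin. Claiming the physical mechanism directly would require showing that transferrin reduces LPS binding to CD14 and that TC6 restores it.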